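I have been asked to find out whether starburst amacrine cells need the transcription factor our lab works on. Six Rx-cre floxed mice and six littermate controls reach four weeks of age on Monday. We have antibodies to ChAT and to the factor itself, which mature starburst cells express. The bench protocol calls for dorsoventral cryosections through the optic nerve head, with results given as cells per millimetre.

The driver is Rx-cre, and that makes the cutting plane matter. This line can delete completely in nasal retina while leaving intact patches elsewhere. A dorsoventral cut would miss my best tissue. If the effect is cell-autonomous, observed loss is roughly true loss times the fraction recombined, so an absolute requirement could look partial.

On Monday I will mark each eye before removing it and note left or right. One eye becomes an oriented wholemount stained for the factor. The nasal bias rests on a qualitative observation in one colony, so I need that map before embedding anything, and I will draw it without looking at ChAT.

If it agrees, I will cut the fellow eye nasotemporally through the nerve head. My main comparison will be nasal mutant against nasal control at equal eccentricity, with temporal counts listed separately.

Then I will co-stain the remaining starburst cells. Any that contain the factor escaped Cre, and only those lacking it show that the type can persist without it. A loss also needs confirming with a second marker.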